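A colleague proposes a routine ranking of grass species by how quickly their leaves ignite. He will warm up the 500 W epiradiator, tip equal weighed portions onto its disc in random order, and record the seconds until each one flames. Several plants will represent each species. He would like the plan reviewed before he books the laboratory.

The replication and random order are sound, but the sample position needs to change. Casual observation of this apparatus shows grass bursting into flame on arrival at the disc, and no amount of replication can rank delays that are absent. Overly strong heating is a probable reason, though it has not been demonstrated, so he should not rely on turning the heater down.

I recommend a platform of 2-mm wire mesh, set 1 cm clear of the disc. He should verify 370–400 °C with a thermocouple while it is empty and provide 0.1 m/s of vertical airflow. Portions should weigh 0.2 g and be cut to 2 cm. Video at 25 frames per second will let him count from loading to first flame. Across a wide range of South African grasses, fresh or dried, this gives distinguishable delays of approximately one to four seconds.

Beforehand, he should film about five portions each of his wettest and driest material at both positions. Unless the bare disc gives repeatable delays clearly longer than loading takes, the ranking should be run on the mesh.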